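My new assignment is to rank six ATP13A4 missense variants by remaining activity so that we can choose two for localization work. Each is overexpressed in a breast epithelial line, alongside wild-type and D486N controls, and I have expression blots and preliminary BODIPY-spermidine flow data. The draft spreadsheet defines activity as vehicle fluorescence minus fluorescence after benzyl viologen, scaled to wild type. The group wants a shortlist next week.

The whole ranking depends on that subtraction, and I doubt it will work. Benzyl viologen can inhibit native uptake in one line while doing nothing to uptake from overexpressed ATP13A4 in another. Even wild type could score near zero, leaving me dividing noise by noise.

I will redefine relative activity as (variant − D486N)/(wild type − D486N), using background-subtracted vehicle means, and read it alongside the blots. To confirm that the extra signal is blockable, I will use the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG. Every line, including parental cells, gets 10 µM or vehicle for 30 minutes, then 1 µM probe for two hours before washing and cytometry. Active variants should dim, while the dead mutant should hardly move. I need a viability stain because overexpressers are sensitized to MGBG.

MGBG is not specific and may block only partly, so the genetic comparison will decide the shortlist. Since the evidence for this choice comes from one overexpression background, I will first try both drugs on my controls.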